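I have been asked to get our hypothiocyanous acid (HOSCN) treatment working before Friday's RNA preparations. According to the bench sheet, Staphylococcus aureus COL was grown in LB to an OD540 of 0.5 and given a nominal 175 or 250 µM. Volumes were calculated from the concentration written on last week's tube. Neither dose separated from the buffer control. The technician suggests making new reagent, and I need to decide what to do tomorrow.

Writing down "COL tolerates 250 µM" would treat an old label as a delivered dose. HOSCN decomposes, and nobody measured this tube on the day.

Could the medium be responsible instead? That would be my concern in supplemented RPMI, where COL barely slows at 250 µM even though there is little thiol to consume the oxidant. The remedy there is to try LB. But these cells were already in LB, where that dose should hold them back for around two hours. I have no reason to compare media, and the technician's suggestion is right.

Tomorrow I will generate HOSCN with lactoperoxidase, filter off the enzyme and measure bleaching of 2-nitro-5-thiobenzoate. In a 1 cm cuvette, molarity is ΔA412 × dilution factor / (2 × 14,150). I will split three independent LB cultures at the same density as before, add 0, 95, 135, 175 and 250 µM in equal volumes, and read OD for four hours. I want a pause that outlasts our harvest time, with viable counts no lower than before treatment.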